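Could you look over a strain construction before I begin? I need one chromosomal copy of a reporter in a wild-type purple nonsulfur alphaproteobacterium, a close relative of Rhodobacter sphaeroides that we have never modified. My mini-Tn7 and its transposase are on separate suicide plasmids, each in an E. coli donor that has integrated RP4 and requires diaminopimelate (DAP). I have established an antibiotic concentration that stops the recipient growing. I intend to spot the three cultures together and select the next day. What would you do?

I would make it four cultures. In R. sphaeroides, your scheme can produce no integrants at all, whereas an extra strain bearing an RP4 helper plasmid makes them recoverable, despite duplicating functions the donors have. Use pEVS104 in a DAP-dependent host so that you can remove it later.

With washed suspensions at OD600 3, use 1 mL of recipient, 400 µL each of helper and transposon donor, and 200 µL of transposase donor. Spin at 4,000 × g and spot on antibiotic-free DAP agar at 30°C. Run several spots, some for four hours and some overnight. Select without DAP, spreading dilutions and the concentrated remainder, then check junctions by PCR.

If colonies are scarce, give the recipient a replicating pBBR1 plasmid that constitutively expresses tnsABCD, maintain selection while growing it, and repeat the mating. Cure the plasmid afterward by unselected growth and patching.

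That second measure has support only in Rhodobacter. To learn what your species needs, compare resistant CFU per viable recipient with and without each change.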